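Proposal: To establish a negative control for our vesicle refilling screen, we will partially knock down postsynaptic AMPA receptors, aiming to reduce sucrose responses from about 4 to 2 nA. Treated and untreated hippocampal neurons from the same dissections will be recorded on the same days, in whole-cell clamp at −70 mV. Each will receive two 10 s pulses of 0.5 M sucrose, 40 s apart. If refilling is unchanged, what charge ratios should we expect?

Review: Most readers would worry about variation between cultures, but your use of shared dissections and recording days covers that. I am more concerned that the stimulus can act on the pathway that carries the measurement. When that pathway is impaired, an intact process reads low. Cell biologists face this when they drive lipid into lysosomes and count arrivals with an acid-sensitive probe: the treatment can weaken the acidity, and so probably hides some arrivals.

Your pathway runs through the access resistance, and any rise penalizes large currents most. For complete refilling and a rise from 8 to 16 MΩ, calculated peak ratios are about 0.7 in untreated cells and 0.8 after knockdown. The gap in charge will probably be smaller, but your negative control could appear to speed refilling.

The proposal should state that sucrose can itself roughly double access resistance by the second pulse. Evidence for that size is limited, so measure it with a 5 mV hyperpolarizing step about 100 ms before each application, and tabulate both values by group. Compensate series resistance where stable. Present the ratios as relative recovery rather than fractions refilled, and before interpreting any group difference, check whether it tracks first peak current multiplied by the rise in resistance.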